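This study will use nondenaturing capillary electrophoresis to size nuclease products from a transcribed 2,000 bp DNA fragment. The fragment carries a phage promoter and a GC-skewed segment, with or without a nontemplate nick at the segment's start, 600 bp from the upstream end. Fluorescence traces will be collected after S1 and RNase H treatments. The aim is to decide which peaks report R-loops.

We will digest with RNase H and S1 simultaneously and score increased cleavage against single-enzyme, unnicked and untranscribed controls. Counting only peaks that RNase H abolishes would mislead, because the displaced flap can pair with itself, leaving exposed template once the RNA goes.

Using S1 that barely cuts bare nicks, we will integrate the sharp 600 bp peak and the broad signal around 1,200–1,300 bp expected for hybrids of 100–200 nucleotides. Because this behavior is not established across sequences, loss of an S9.6 gel supershift will independently verify RNA removal.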